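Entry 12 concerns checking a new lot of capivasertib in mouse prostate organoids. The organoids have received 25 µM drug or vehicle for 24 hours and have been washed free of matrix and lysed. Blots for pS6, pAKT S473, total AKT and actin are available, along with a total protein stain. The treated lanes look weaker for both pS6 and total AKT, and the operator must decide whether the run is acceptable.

A quick verdict of "underloaded, repeat the run" may condemn a good treatment. ATP-competitive inhibitors can reduce the amount of AKT itself during an exposure this strong and this long. Repeating until the AKT bands match might select the runs in which the drug acted least.

1. Inspect actin and the protein stain. If they are even, weaker AKT with weaker pS6 fits a drug response. If all bands are faint, investigate loading, degradation and cell death. Check viability in parallel wells either way.

2. Calculate (treated band/treated loading control) / (vehicle band/vehicle loading control) for each target. Avoid deciding from pAKT/total AKT alone, which grows whenever its denominator shrinks.

3. Probe for pPRAS40 or pGSK3β. A decrease in one of these direct substrates supports the indirect evidence from pS6.

4. Consult pilot data for this organoid line, dose and duration. If none exist, run about three independent experiments with a trusted lot and replicate vehicles. No general figure for AKT loss is established, and these organoids may show little.

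5. Take the expected pAKT direction from those pilots. Capivasertib ordinarily raises it, but inhibitors of this class can lower it in some settings. When pAKT/actin is unexpectedly flat and pS6 is down, check whether a smaller AKT pool is concealing heavier phosphorylation.

6. Derive limits from the treated pilots and vehicle variation. Verify that treated pilots meet them and that pairs of vehicles do not, then freeze them before measuring phenotypes.

7. Accept the run if loading is even and downstream phosphorylation falls past the limit. Record total AKT, accepting either a reduced or an unchanged level.

Do not assume AKT loss after short or low-dose exposures, or expect a pAKT rise with allosteric inhibitors such as MK-2206. Acceptance also leaves open whether effects at this dose are specific to AKT.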